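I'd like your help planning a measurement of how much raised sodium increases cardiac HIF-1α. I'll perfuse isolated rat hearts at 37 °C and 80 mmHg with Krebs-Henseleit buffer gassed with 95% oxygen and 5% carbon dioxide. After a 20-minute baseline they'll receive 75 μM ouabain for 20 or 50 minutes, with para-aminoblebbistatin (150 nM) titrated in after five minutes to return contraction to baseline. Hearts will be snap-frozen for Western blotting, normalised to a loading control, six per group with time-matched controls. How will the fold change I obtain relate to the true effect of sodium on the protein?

Let's trace what sets the band intensity. HIF-1α is made continuously and destroyed within minutes when oxygen-dependent hydroxylation is working, so 20 to 50 minutes allows it to accumulate. We then need to ask what, besides sodium, differs between our groups.

Ordinary hypoxia is the first candidate, because buffer carries little oxygen. At roughly 600 mmHg it holds about 0.8 mM, so a flow of 12 mL/min per gram delivers around 10 µmol/min per gram, against a rough demand of 5 to 7. That reserve is limited, but the controls share it. To create a false increase, treatment must use up the margin through a sustained rise in demand or a fall in flow, roughly by a third. We are returning contraction to baseline, which removes the main extra demand. Additional calcium cycling and some vasoconstriction remain, but with partial pump inhibition in the relatively resistant rat, they will probably be smaller than that. Any HIF-1α produced during the first five minutes of inotropy should largely have decayed before freezing.

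We might also worry that cardiac glycosides suppress HIF-1α synthesis, which would shrink our estimate. That would require substantial inhibition of translation, which is more plausible with prolonged pump blockade and potassium loss than with this brief, partial inhibition.

We should therefore expect the fold change to be a reasonable, semiquantitative estimate of the effect of raising sodium, including its downstream calcium and mitochondrial consequences, without a large hypoxic inflation. We can support that reading by recording coronary flow and effluent oxygen, since a marked treatment-specific fall would change our interpretation. We should freeze-clamp while the hearts are still perfused and keep the blot in its linear range. If the control band is faint, the direction will be firmer than the exact ratio.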